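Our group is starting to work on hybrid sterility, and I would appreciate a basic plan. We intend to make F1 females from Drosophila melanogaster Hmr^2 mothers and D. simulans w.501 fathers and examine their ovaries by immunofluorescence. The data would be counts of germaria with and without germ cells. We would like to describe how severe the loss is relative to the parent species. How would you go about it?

The usual first move is to stain with the DSHB rat anti-Vasa monoclonal and count the dark germaria. In this cross, that exaggerates the loss. The antibody misses germ cells from the germarium through stage 3, including stem cells, although older egg chambers stain and make the preparation look trustworthy. It also fails to recognize Vasa in your simulans parent.

Your most important step is to obtain an anti-Vasa that recognizes both species and confirm that it stains germaria from each. One working recipe uses a cross-reactive rabbit polyclonal at 1:500 after fixation for 30 minutes in 3.7% formaldehyde. Choose your imaging settings on hybrid germaria.

For identification that does not depend on Vasa, you can add alpha-spectrin staining to show spectrosomes and fusomes, and Traffic jam staining to mark somatic cells.

Expect most hybrid germaria to lack germ cells even in the best-developed ovaries. The right antibody lets you distinguish that severe loss from complete absence. Score all three groups with the validated antibody, and report the occupied fraction for each.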